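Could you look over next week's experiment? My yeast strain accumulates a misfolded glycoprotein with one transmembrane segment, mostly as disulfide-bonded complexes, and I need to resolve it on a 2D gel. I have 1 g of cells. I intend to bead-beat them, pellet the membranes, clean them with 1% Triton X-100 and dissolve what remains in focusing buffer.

Leave out the Triton. It can enlarge these complexes so that focusing buffer no longer dissolves them, stranding your glycoprotein in the final pellet.

Keep lysis and any wash detergent-free. Mix the drained membranes directly with 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then clarify (16,000 × g, 45 minutes, 20°C).

Few proteins have been examined this way, so confirm that yours dissolved by blotting equal proportions of the supernatant and the pellet, boiled in reducing SDS.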